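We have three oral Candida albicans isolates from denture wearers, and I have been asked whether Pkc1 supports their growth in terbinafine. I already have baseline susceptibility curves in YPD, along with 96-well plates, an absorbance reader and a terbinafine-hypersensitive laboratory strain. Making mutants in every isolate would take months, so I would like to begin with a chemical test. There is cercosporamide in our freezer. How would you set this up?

Buy staurosporine for this job, because the choice of inhibitor can decide your answer. Cercosporamide is more selective and pairs well with fluconazole, fenpropimorph and micafungin. With terbinafine, it can leave susceptibility unchanged even where Pkc1 matters, and it has reportedly made hypersensitive mutants resistant. Drugs acting on one pathway evidently need individual compatibility checks. The cause is unsettled and the evidence slim, but your laboratory strain lets you test for the problem yourself.

First, give each isolate a twofold staurosporine series spanning about 5 to 1,000 ng/mL. Its working dose is the highest that keeps growth near 90% of untreated. A dose of 37.5 ng/mL has precedent with terbinafine, while fluconazole protocols use roughly ten times more, so let your titration decide.

Next, lay out terbinafine dilutions with and without the working dose. Use your baseline curves to cover both strongly inhibitory concentrations and ones that leave more than half of growth. Incubate at 30°C for 48 hours and read OD600.

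Calculate relative growth as (well − blank) / (matching terbinafine-free well − blank). For combination wells, that control contains staurosporine alone. Compare the MIC80 values, meaning the lowest concentrations that bring relative growth to 0.2 or below.

Alongside these plates, run micafungin with and without inhibitor to show that your stock is active. Compatibility is a separate question. Look for isolates growing better in inhibitory terbinafine when inhibitor is present, and try the combination on your hypersensitive strain. Add a cercosporamide row there if you wish. Any inhibitor that rescues the strain cannot give a meaningful negative and should be replaced.

Finally, report a reduced MIC80 as support for Pkc1 involvement, and follow up genetically, since staurosporine has many kinase targets. A well-controlled negative could be true. Cdr1 overexpression can preserve much fluconazole resistance under Pkc1 inhibition, although this is not established for terbinafine.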